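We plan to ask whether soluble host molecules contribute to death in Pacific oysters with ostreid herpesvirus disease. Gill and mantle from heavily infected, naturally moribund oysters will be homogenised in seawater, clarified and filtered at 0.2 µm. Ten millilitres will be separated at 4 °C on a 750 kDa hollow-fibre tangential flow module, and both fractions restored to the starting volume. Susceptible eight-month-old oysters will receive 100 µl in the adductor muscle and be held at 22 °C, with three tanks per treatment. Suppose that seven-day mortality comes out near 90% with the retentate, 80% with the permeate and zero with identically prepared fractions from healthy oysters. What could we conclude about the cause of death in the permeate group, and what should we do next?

My first temptation is to say that the virus stayed in the retentate, so something soluble killed the permeate group. The healthy fractions do rule out injection injury, substances leached from the module and ordinary tissue constituents as sufficient causes. But they lack both virus and disease-induced molecules, so they cannot separate those explanations.

Could bacteria be responsible? The 0.2 µm filter should remove nearly all cells, although products of the bacteria that colonise moribund oysters would pass. Even a soluble cause need not come from the host.

Could virus cross the module? A herpesvirus is over 100 nm across, while pores at this rating are probably a few tens of nanometres, so I expect most to be retained. But the cutoff is nominal, and fibres and seals can leak.

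Would a small leak matter? If I assume a million genomes per microlitre and 99.9% retention, each oyster receives 1,000,000 × 100 × 0.001 = 100,000 genomes. Retention a hundred times tighter still leaves 1,000. Genomes are not infectious units and these values are assumed, so this does not demonstrate infection, but I cannot treat the permeate as virus-free.

Does 80% against 90% argue that too much activity passed for a leak? It does not, because mortality saturates and virus multiplies. Seven days at 22 °C is ample for very different doses to produce similar losses in susceptible oysters.

So I can conclude only that something associated with diseased tissue passed the module and was lethal. My leading explanation is viral breakthrough, held with moderate confidence.

Next I would measure viral DNA by qPCR in both fractions and in their recipients, sampling extra animals just after injection, at 24 and 48 hours, and when moribund, alongside healthy-fraction controls. The recipients matter most, since DNA in permeate could be harmless fragments and a negative aliquot could miss a small infectious dose.

I expect loads in permeate recipients to climb by orders of magnitude towards those in the retentate group, in which case these deaths cannot be credited to host molecules. Only death without viral amplification would persuade me to pursue an independently lethal soluble factor.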